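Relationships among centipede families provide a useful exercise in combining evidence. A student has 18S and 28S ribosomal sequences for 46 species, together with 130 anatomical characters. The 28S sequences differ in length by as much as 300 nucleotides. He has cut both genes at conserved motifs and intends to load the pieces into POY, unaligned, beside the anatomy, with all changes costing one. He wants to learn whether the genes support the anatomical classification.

This design can manufacture agreement. POY chooses alignment and tree together, so nucleotides can slide to fit the anatomical tree, hiding conflict even under equal costs. The student should first align the genes to secondary-structure templates, confirming stems by compensatory substitutions. He should load confidently aligned regions as prealigned, retaining gaps as a fifth state, and submit only ambiguous regions as separate unaligned fragments. Non-homologous helices must never share a fragment. He can then add anatomy at weight one and compare the result with a molecules-only tree, since anatomy can still influence the unfixed regions.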